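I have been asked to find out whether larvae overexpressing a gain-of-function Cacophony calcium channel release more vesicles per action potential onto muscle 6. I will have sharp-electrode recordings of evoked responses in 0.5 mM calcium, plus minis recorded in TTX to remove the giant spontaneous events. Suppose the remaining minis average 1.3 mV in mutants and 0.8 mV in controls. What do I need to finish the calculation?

I need the size of one quantum, and I can't assume it is 1.3 mV. In larvae like these, minis can stay enlarged after TTX removes the giants, possibly because some contain several vesicles. If one vesicle still gives 0.8 mV, dividing by the mean mini would put my count about 40% too low.

I'll overlay the mini histograms, then try an independent measurement in a few larvae of each genotype. It is workable, though not a proven improvement. I'll stimulate in 0.14 mM calcium without TTX, dropping to 0.1 mM if multiquantal responses persist, so that most stimuli fail. The first amplitude peak above the failures gives quantal size, q. If it is indistinct, I'll aim for 80% failures and about 100 successes.

A peak near 1.3 mV would let me keep the ordinary ratio. With no peak, I'll report only evoked amplitudes and failure rates. If q is normal, I'll call the minis possibly multivesicular and try dividing the 0.5 mM responses, corrected for nonlinear summation, by q.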